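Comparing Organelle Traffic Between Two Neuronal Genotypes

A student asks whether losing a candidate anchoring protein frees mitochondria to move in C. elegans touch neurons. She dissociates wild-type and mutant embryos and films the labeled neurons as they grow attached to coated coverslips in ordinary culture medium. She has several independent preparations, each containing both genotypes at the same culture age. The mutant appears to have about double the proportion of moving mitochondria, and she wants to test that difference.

In intact worms, a difference of this size calls for a look at how the animals were kept still. Levamisole at 3 mM can roughly double the moving proportion while slowing anterograde runs, so unequal treatment can imitate a transport phenotype. These cells, however, adhere to glass and are filmed in ordinary medium. There is no paralytic to account for, and the standard comparison is appropriate.

1. Code the files so that the scorer cannot identify the genotype. Select neurite segments of equal length at a consistent distance from the cell body, and analyze the same duration from every movie.

2. Make kymographs and choose a single displacement threshold that exceeds the jitter of stationary mitochondria. Check that small, faint mitochondria can be seen equally well in both genotypes.

3. For each cell, divide the number of moving mitochondria by the total. This is the primary measure, because the question concerns release from a stationary state.

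4. Obtain speed by dividing run distance by run time. Obtain flux per hour per 100 μm by multiplying the number moving by 100, then dividing by the product of recording hours and observed micrometers. Keep anterograde and retrograde values apart.

5. Average the cells of each genotype within each preparation. Cells from one preparation share their history, so treating them as independent replicates would overstate precision.

6. Compare the matched preparation means with a paired t test, provided the differences are reasonably consistent with a normal distribution. Show every pair, report the mean difference and confidence interval, and correct any additional tests of speed and flux for multiple comparisons.

A consistent increase across preparations supports the straightforward conclusion that the mutation raises mitochondrial motility in cultured touch neurons. The student can report it without adding any immobilization controls.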